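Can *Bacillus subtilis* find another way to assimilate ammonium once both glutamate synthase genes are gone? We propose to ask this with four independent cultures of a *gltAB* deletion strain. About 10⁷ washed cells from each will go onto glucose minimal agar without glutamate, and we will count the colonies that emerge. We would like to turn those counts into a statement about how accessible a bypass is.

Most people would use standard C-Glc, see nothing, and calculate an upper limit. If N cells give colonies at frequency f, the Poisson probability of none is exp(−Nf). Setting that to 0.05 gives f below about 3/N, or 7.5 × 10⁻⁸ for 4 × 10⁷ cells.

But consider what goes into f. Some mutants arrive in the inoculum, others may arise on the agar, and only a fraction become visible. Calling these quantities A, B and p gives f = (A + B)p/N. Both B and p can depend on the medium, so the limit applies only to that agar.

For this strain, the dependence decides the answer. Standard plates, with 25 mM ammonium sulphate, stay empty at 10⁷ cells each, while higher ammonium produces suppressors, particularly with urea. Whether B or p is responsible is unresolved, and we need not separate them to find a bypass.

We therefore plate all four cultures on agar with 134 mM ammonium sulphate and 74 mM urea, incubate for eight days at 37°C, and report colonies per cell plated on that medium.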